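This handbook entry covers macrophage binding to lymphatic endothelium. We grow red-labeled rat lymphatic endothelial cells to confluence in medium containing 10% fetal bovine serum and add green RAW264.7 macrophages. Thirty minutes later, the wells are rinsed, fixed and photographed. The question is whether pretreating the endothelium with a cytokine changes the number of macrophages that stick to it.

1. Keep the usual growth medium. Serum becomes an obstacle when these cells are cultured together for days to produce hybrids, because it suppresses fusion. This assay measures adhesion after thirty minutes, so starvation would only add stress.
2. Wash off the cytokine and add equal numbers of macrophages to every well, so that differences reflect the endothelial pretreatment.
3. Rinse all wells identically before fixing, because rinsing force affects how many cells remain.
4. Compare green cells per area of intact monolayer with untreated wells, since macrophages also stick to bare plastic.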